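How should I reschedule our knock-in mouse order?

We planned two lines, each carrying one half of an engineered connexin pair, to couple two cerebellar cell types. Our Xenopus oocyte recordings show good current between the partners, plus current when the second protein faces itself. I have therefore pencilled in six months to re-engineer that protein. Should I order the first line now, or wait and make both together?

Hold both orders briefly, because you may not need those six months. Your schedule assumes that the second protein will self-couple in a mouse, and an oocyte positive can fail to carry over to mammalian cells. Nobody knows how often, as the precedent is a single variant, so check yours first.

Co-culture HEK293FT cells expressing differently coloured connexin fusions and measure label exchange by flow cytometry, excluding doublets. Challenge each protein with itself, its partner, Cx36 and Cx43, alongside known incompatible controls, and verify that it reaches the membrane. Follow with dual patch recordings in Cx43/Cx45 knockout cells, initially about ten pairs per condition.

If the partners conduct and both self-pairings sit at untransfected background, with error bounds below any leak that would matter, order both lines as designed. If unwanted coupling remains, redesign before ordering either, since the fix could involve both proteins.

Budget also for controls expressing each protein alone in both cell types, and for paired neuronal recordings if weak coupling would confound your results.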